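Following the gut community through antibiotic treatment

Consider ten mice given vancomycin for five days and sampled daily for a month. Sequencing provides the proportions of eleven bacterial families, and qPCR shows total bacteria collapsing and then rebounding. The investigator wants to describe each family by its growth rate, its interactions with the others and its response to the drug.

First calculate the variance of the totals divided by their overall mean. A value near or above 1 warns against interpreting growth rates from a log-ratio Lotka-Volterra fit, since they may show no agreement with an absolute fit. Interactions agree fairly well, and drug effects agree best. Inspecting the equation misleads here, because load multiplies only interactions.

This threshold is provisional. To verify it, fit both models by ridge regression, subtract the reference family's parameters from the absolute estimates, and calculate one correlation per parameter class.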